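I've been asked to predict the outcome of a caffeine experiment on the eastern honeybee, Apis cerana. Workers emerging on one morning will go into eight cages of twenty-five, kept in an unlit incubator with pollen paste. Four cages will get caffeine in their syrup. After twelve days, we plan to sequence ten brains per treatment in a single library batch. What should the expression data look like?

My first sketch is two clouds of points, one for each syrup. But that assumes that animals which start together stay together, and these have twelve days to drift apart. When some individuals cross into a new phase of life before others, the strongest pattern in the data may be who has crossed. With small samples, one group can easily get more of them.

The crossing here would be from nursing to foraging physiology. So I might well see two clouds, each containing both treatments. If the advanced bees fell mostly among my caffeine samples, I'd wrongly report that caffeine makes the brain forager-like. If they fell among the controls, I could miss a true effect of that kind.

In Apis mellifera, cagemates of equal age are already nurse-like or forager-like by day 8, without ever seeing daylight, and the difference can dwarf a treatment's effect on brain genes. For cerana that's only a suspicion, which I can check before paying for libraries.

I'll collect extra bees randomly, plus nurses and pollen foragers from their hives. I'll weigh bodies and guts, score the hypopharyngeal glands blind, and run ten-minute hexane extracts of the unwashed carcasses for cuticular hydrocarbons. If the split exists, some caged bees should cluster with the foragers, and be lighter, with smaller glands. Provided caffeine doesn't change their share, I'll then sequence the same mix of states from each treatment. If it does, I'll pick randomly and analyse with and without state.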